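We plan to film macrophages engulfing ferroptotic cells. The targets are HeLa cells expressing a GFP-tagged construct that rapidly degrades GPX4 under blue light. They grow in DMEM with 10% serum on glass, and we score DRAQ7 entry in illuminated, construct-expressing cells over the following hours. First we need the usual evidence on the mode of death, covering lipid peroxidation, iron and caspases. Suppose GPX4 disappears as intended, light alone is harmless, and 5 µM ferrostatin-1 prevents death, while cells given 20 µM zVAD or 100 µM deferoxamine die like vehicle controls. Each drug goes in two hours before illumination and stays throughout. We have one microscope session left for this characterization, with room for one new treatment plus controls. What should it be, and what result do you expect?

Losing GPX4 and being rescued by ferrostatin-1 already point strongly to death by lipid peroxidation, and the zVAD result fits. The odd result is deferoxamine, so the question is whether iron is dispensable or was never adequately removed.

Your dose is conventional, but that convention suits inducers such as erastin, which take many hours to deplete glutathione and give the chelator all that time to work. Deferoxamine is hydrophilic and enters largely by endocytosis, reaching lysosomes first and draining other pools slowly. Your construct removes GPX4 quickly, after only two hours of pretreatment. Enough reactive iron could easily remain when peroxidation begins, though results differ between labs on whether deferoxamine fails to protect such cells.

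Could serum iron have used up the drug? That is unlikely, since 10% serum supplies only a few micromolar. General phototoxicity is answered by your light control. The construct itself might sensitize some oxidation, but GFP is a weak photosensitizer, and GPX4 loss already provides a sufficient explanation. Incomplete caspase inhibition is also a poor lead, because ferrostatin would not ordinarily prevent apoptosis.

Another radical trap would therefore repeat what you know. Overnight deferoxamine might work, but prolonged iron starvation also alters growth and possibly construct expression. A small chelator that crosses membranes within minutes addresses the timing directly, and one that binds ferrous iron targets the form that breaks lipid hydroperoxides into radicals.

I would use the session for 2,2′-bipyridyl at 200 µM, added two hours before illumination and kept throughout, alongside your vehicle and ferrostatin controls. I expect DRAQ7 entry to be strongly reduced or delayed over the period in which vehicle cells die, supporting iron-dependent ferroptosis. Include unilluminated bipyridyl wells to reveal any toxicity, and confirm in a parallel sample that GPX4 still disappears with the chelator present, so that protection cannot be explained by failed degradation. I am fairly confident of rescue, perhaps four chances in five, although slow deferoxamine entry remains an inference and iron dependence is unproven until you see that result.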